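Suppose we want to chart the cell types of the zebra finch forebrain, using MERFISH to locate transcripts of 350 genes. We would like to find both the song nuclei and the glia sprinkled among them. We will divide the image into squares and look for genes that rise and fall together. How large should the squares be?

You will be tempted to say one cell wide. Yet in mouse brain, with comparable panels, independent component analysis at 10 µm can produce many components dominated by a solitary gene. At 40 µm those are much rarer, and scattered glia still show up. For a bird, that is a reason to test. Run the same analysis on one section at 10, 20 and 40 µm. Look for several matching markers per expected cell type, and for clusters you can name. To trace our nuclei closely, we take the smallest squares that deliver both.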